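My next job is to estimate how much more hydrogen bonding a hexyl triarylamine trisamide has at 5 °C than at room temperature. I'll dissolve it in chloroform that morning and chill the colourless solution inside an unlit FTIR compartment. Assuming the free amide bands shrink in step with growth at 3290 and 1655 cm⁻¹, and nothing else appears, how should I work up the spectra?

I would have to settle for an upper limit if light were oxidising the compound, with colour developing and bands emerging around 3200 and 1566 cm⁻¹. Here I am only chilling a fresh solution in darkness, and the lost signal is matched by the normal stack bands. The loss therefore measures hydrogen bonding.

I'll integrate the free N–H band at both temperatures, divide by the area for fully dissociated molecules at the same concentration and path length, and subtract each ratio from one. I'll report the difference as the bonding gained on cooling.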